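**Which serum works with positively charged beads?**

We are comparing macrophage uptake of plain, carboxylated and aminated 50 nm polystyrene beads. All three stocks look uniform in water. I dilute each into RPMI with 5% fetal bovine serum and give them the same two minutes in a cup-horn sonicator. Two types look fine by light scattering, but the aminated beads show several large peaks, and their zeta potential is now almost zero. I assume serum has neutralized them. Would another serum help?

Peaks like these can arise during sonication itself. Settings that disperse plain and carboxylated beads can aggregate aminated ones in serum-containing medium. With vortexing alone, aminated beads can stay mostly single at first despite a near-zero zeta potential, so your charge reading does not establish the cause.

Before changing serum, split a fresh dilution of each type. Vortex one half, sonicate the other, and measure both immediately beside a medium blank. If only the sonicated half broadens, drop sonication for that type. If both look bad, examine the medium, concentration and stock.

Use the mildest treatment that repeatedly yields a main peak near the bead size and a polydispersity index around 0.2 or less, then confirm mostly single beads by electron microscopy. A fair comparison needs matching dispersions, even if treatments differ, because clumps can change uptake and masquerade as a surface effect.

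Dose promptly and remeasure at the end, since vortexed aminated beads can cluster overnight. The evidence is narrow and the mechanism unknown, so let your own split samples decide.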